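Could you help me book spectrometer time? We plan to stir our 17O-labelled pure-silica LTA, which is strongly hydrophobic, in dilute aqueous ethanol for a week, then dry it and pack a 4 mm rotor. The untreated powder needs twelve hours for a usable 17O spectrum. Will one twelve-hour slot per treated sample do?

Your estimate assumes that a solid keeps its own atoms through a long soak. Even where a liquid cannot fill the pores, a little can get in and swap atoms as bonds break and re-form. Your solution is a huge reservoir of ordinary oxygen, so I suspect that you would lose label and come away with noisy spectra.

Hydrophobicity doesn't protect other pure-silica zeolites: a week's stirring in water can replace roughly 10–50% of their oxygen, with little sign in diffraction. I can't give you a figure for LTA in your mixture.

Before booking, put a small portion through exactly that treatment and drying. Compare its short-flip-angle 17O signal per milligram with the untreated powder's. If a fraction f is lost, multiply your time by 1/(1 − f)². Losing 35% means about 29 hours, and losing half means 48. Keep the rest dry until you know.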